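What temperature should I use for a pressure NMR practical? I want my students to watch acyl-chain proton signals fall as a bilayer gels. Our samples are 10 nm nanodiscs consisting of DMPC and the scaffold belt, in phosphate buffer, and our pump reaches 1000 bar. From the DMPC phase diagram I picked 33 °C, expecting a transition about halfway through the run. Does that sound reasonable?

Check what sits inside the bilayer first. An embedded protein can hold off gelation by around 600 bar, like 10 °C of warming, and simulations suggest that its two neighboring lipid shells stay disordered. Your discs contain only lipid within the belt, so that correction does not apply and the ordinary diagram is a reasonable guide. The midpoint is about 60 × (33 − 25) = 480 bar. Keep 33 °C, step by 100 bar with 15-minute pauses, and have the students locate the inflection in acyl intensity.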